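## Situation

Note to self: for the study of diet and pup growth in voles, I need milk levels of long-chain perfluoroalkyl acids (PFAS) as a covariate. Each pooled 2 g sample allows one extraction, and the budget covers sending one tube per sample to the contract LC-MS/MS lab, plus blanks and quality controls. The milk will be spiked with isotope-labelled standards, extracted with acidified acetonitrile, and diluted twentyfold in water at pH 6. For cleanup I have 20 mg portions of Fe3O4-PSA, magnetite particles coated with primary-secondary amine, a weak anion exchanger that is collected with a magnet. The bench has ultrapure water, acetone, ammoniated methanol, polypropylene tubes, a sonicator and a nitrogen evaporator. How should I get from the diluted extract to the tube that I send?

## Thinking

The lab will report a ratio of native PFAS to labelled standard. Losses after spiking largely cancel in that ratio, but only if enough of both reaches the tube to be measured, so the main question is where your analytes sit at each step.

PSA is often used to pull fatty acids out of an acetonitrile extract, after which you keep the liquid. Would that work here? Your extract is now about 95% water at pH 6, where the amines are largely protonated and the perfluoroalkyl acids are anions. Both charge and the long chains favour sticking to the particles. Sending the supernatant would probably mean sending the depleted fraction, and labelled standards cannot rescue a missing signal. The particles should serve to capture and concentrate.

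Could milk anions crowd the PFAS off 20 mg of sorbent? That is possible, though precipitation has removed most protein and dilution weakens salt competition. Would an acetone wash help? It might remove fat, but it risks stripping whatever is held hydrophobically, and acetonitrile carries over relatively little fat anyway, so I would omit it. Ammoniated methanol suits the release, because it both neutralizes the amines and dissolves the chains. Long-chain acids can also stick to walls from water, but eluting in the capture tube should recover much of that.

I am fairly confident of the chemistry and less sure of the recovery, so take a spiked quality control and a blank through the procedure, and get their results, before committing the irreplaceable samples.

Add the particles to the diluted extract in polypropylene, sonicate briefly and mix for about fifteen minutes. Collect them with the magnet, pour off the liquid and rinse once with ultrapure water. In that same tube, elute twice with 1 mL of ammoniated methanol, sonicating each time. Pool the eluates, clear them again on the magnet, and concentrate gently under nitrogen to about 200 µL, keeping them in methanol. That particle-free eluate, in a capped polypropylene tube, is what you send.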